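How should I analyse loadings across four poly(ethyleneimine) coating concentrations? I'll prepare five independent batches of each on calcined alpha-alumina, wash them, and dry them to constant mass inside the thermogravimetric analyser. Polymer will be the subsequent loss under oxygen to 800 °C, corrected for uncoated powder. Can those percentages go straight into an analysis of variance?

Absorbed water would be most people's concern, but you dry it off first.

You are equating a total with one constituent, which exaggerates it if there is a second source. Protein apparently injected into cells by bacteria, for instance, may include protein inside engulfed bacteria.

On oxidized nanotubes, that source is probably the support, which seems to burn with its polyamine coating. Loadings can read two- to threefold high despite a blank, so nitrogen analysis is needed. But this requires a combustible support. Calcined alumina is already fully oxidized and cannot burn, coated or otherwise.

So yes, use your corrected losses as percentages of dry mass. Enter one value per batch, inspect the residuals as usual, and run a one-way analysis of variance on the twenty values.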